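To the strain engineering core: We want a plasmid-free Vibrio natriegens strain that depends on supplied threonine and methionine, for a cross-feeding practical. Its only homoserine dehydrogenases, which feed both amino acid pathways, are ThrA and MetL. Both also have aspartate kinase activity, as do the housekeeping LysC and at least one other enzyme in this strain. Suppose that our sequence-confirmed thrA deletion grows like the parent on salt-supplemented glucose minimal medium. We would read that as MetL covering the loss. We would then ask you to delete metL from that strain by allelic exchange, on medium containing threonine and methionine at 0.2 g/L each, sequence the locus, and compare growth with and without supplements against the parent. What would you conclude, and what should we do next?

If MetL were not covering the loss, what else could let a thrA deletion grow normally on minimal medium? A third homoserine dehydrogenase would, but the strain is stated to have only two. Residual ThrA activity is implausible with a sequence-confirmed deletion. Nutrients carried over in the inoculum might support a few divisions, but hardly growth like the parent's. The cells must be making homoserine, and MetL is the only enzyme left to do it. The proposed second deletion also tests that reading directly.

Next I should ask whether the double mutant could fail to grow for some reason other than the intended one. Removing both proteins also removes two aspartate kinases, and that step feeds lysine and the cell wall precursor diaminopimelate. If no kinase remained, threonine and methionine would not rescue the strain. But LysC and at least one other remain, so that branch keeps its supply.

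Could the supplements shut those kinases down? Some aspartate kinases are inhibited by threonine. From what I know of related bacteria, though, LysC responds mainly to lysine, which is not being added. Closing the homoserine branch also reduces demand on the shared precursor. I see no good reason to add diaminopimelate or lysine, and any shortfall would show up as poor supplemented growth against the parent.

Isoleucine is made from threonine, but supplied threonine can serve that route too. At 0.2 g/L it might limit the final density of a heavy culture, yet it should be ample for recovering colonies and showing dependence. Finally, a generally sick mutant would grow badly in both media, whereas the intended auxotroph would recover with supplements, so the planned comparison already separates them.

I am confident that MetL is covering for ThrA, and fairly confident that the double deletion will grow with both amino acids and fail without them. The core should go ahead with deleting metL on the supplemented medium, sequence the locus and run the growth comparison as proposed.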